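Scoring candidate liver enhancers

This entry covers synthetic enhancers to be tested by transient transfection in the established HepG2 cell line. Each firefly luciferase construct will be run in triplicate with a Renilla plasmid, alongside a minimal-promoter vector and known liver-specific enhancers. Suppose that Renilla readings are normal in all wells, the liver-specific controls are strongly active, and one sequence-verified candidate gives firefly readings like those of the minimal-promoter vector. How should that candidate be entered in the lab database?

1. Establish that the intended cells were there to be tested. This matters in transgenic flies carrying synthetic Kenyon cell enhancers, where lines without GFP can also lack the cell marker Dachshund and need a co-stain before being called inactive. In this assay, all constructs go into the same established culture, and its liver-specific controls work. The right cells are present.

2. Read the Renilla values for the candidate's own wells. Their normal signal shows that these wells contain transfected cells able to make a reporter. Together with the controls, this removes any need for a marker stain or a newly derived line.

3. Divide firefly by Renilla for each well. The ratio corrects for ordinary differences in transfection and cell number.

4. Divide the candidate's mean ratio by the mean ratio of the minimal-promoter vector, and inspect the spread of the triplicates. A value near one means that the insert adds nothing measurable to basal expression.

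5. Accept the baseline reading. Enter the candidate as having no detectable enhancer activity in HepG2 cells under these conditions.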